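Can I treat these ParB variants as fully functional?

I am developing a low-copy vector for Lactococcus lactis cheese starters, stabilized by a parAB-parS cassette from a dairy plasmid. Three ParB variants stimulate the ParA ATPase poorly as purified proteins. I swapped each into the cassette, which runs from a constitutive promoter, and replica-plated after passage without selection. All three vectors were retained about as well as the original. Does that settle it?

Your genes sit beside parS, a layout that can hide substantial defects even with a constitutive promoter. Also supply each whole operon from a separate, compatible low-copy plasmid to a parS test plasmid lacking partition genes and killing systems. Tune expression until wild type fully stabilizes it, include empty vector, and measure loss while selecting only for the supplier. Barely visible differences may become hundreds of times the wild-type rate. The evidence comes from mini-F, so compare both layouts in Lactococcus. The new assay ranks variants, while your original shows what the vector tolerates.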